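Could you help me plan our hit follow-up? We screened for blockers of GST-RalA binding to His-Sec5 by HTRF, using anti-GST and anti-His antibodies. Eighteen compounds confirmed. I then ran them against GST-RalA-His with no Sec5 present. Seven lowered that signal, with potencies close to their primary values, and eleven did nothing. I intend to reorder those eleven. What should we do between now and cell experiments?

Reorder all eighteen, and test them against His-tagged GST before dropping any. Your control contains RalA, so the seven could include the very binders you want. GST dimerises, and a ligand might change signal passing between RalA fusion molecules, whatever the tag spacing within each. That mechanism is unproven, but similar potencies would be expected if one binding event drove both assays.

1. Titrate GST-RalA-His to match the primary signal. Use His-GST at that same concentration, with identical antibodies and buffer, so that GST dimerisation is comparable.

2. Run dose responses in the primary assay and both controls. Calculate R = 10,000 × emission at 665 nm / emission at 620 nm, then percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Check the 620 nm channel separately for optical interference.

3. Reject anything that inhibits His-GST at concentrations comparable to the primary assay. Keep compounds that inhibit GST-RalA-His but spare His-GST as candidate RalA binders. Also keep those flat in both controls, whose binding site is still unknown.

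4. Measure binding to GST-free RalA by thermophoresis or SPR, including both retained groups for comparison. Watch solubility, and do not assume that a counter-screen EC50 equals the dissociation constant, since binding may be considerably weaker.

5. Check disruption of the native complex by co-immunoprecipitating endogenous Sec5 with RalA. Normalise to the RalA recovered.

6. Test RalA activity in cells, because even a binder that disrupts the complex may fail here.

Evidence for this control pattern is thin, and how often it identifies real binders is unknown. Aggregating or denaturing RalA could produce it too. Treat it as grounds for follow-up, and let your binding and native-complex measurements decide.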